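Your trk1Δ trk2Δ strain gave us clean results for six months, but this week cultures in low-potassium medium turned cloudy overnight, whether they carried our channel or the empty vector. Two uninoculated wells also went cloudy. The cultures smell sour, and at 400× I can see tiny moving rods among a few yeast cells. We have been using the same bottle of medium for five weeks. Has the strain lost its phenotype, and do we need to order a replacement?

Your strain is very probably fine, and you shouldn't need a replacement. Motile rods, a sour smell and cloudy uninoculated wells mean bacterial contamination, most likely from the five-week-old medium.

- Discard this week's cultures and results. Incubate a little old medium beside fresh medium at 30°C for two days, then discard the bottle. If the old medium stays clear, suspect shared water, supplements, tips or plates.
- Make fresh medium with fresh supplements, filter sterilise it, and refrigerate it in single-use aliquots.
- Restreak from your frozen stocks onto selective plates with 100 mM KCl, and check single colonies under the microscope.

Then repeat with blanks. The vector control should grow only on high potassium. If a bacteria-free vector culture grows on low potassium, test other colonies and contact us if they do too.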